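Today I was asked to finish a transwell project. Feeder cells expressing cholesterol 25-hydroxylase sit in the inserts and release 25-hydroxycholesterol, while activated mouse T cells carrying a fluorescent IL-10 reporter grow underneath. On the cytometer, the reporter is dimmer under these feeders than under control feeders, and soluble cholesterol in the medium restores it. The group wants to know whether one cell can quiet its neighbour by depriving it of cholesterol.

These readings arise when oxysterol diffuses through the insert and acts on the T cells, where it represses SREBP-2 targets. The supplement could brighten the reporter by replacing missing cholesterol. It can also switch those targets back on, contrary to ordinary feedback, and the cytometer would show the same recovery.

So I need RNA from the lower chamber, especially from rescued wells. For each mouse I will cross both feeder types with and without cholesterol, then measure Ldlr, Hmgcs1, Fdft1 and Dhcr7. I will subtract the reference Ct from each target Ct, convert this ΔCt to 2^(−ΔCt), and divide by that mouse's unsupplemented control-feeder value. I cannot assume the outcome in coculture, and I will repeat the comparison with purified oxysterol in case cholesterol alters the feeders.

Bright cells with repressed genes would suggest a true bypass. Bright cells with recovered genes would leave supply, resumed synthesis and oxysterol neutralisation unresolved, with intermediates still in play. I would then report only that cholesterol opposed the suppression and that the reporter followed pathway expression. Claiming deprivation also requires measuring the T cells' cholesterol.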